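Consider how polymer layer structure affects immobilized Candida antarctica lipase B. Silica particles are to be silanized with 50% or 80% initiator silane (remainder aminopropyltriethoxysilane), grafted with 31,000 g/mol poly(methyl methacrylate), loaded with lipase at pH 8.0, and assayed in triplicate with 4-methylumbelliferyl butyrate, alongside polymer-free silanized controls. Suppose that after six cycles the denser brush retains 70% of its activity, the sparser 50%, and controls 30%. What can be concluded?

My first thought is that changing the silane ratio also changes the amino silane share, from 50% to 20%. Exposed amines could alter wettability and lipase binding independently of polymer structure. Would the enzyme encounter them, though? At a plausible 0.1 to 0.5 chains per square nanometre, this polymer gives a layer roughly 4 to 20 nanometres thick, against less than about one nanometre for an aminopropyl group. Both surfaces should therefore present mainly PMMA. For amines to explain the gap, the sparser coating would need extensive bare patches, which seems unlikely with half the silane being initiator.

I also ask whether the assay transfers. It was designed for dissolved enzyme and assumes that substrate reaches the enzyme and fluorescent product stays in solution. PMMA could adsorb some of either, but it is glassy and barely swells in water, so uptake should be limited and the lipase should sit mostly at its outer surface. Each preparation is also compared with its own first cycle, which cancels any constant proportional loss. An artefact would have to drift about 1.4-fold between two chemically similar coatings, and I see no reason to expect that.

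Assuming the gaps exceed replicate scatter, I would conclude that PMMA grafting improves activity retention on reuse, and that the denser layer does so better, at 70% against 50% and 30%. Layer structure is the likeliest reason for the difference between brushes. These figures do not distinguish reduced leaching from reduced inactivation, or show which support has the highest absolute activity.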